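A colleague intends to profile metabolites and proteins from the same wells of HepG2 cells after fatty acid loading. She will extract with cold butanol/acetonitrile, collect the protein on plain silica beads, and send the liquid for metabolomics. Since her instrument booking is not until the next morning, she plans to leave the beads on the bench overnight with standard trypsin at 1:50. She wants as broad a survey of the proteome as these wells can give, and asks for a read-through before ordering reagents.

The extraction can stay, but the digest should change. On cultured-cell protein prepared this way, a rapid trypsin protocol at 60 °C identifies about 25–30% more proteins than standard trypsin left overnight at room temperature. Filling the free night with that slow digest would cost her both identifications and sequence coverage. The size of the gain comes from one cell line, so her exact figure may differ.

I would rewrite the bench plan as follows.

1. To each well of a 24-well plate, add 420 µL of 3:1 n-butanol:acetonitrile at −20 °C. Scrape and pipette to lyse the cells.
2. Add 80 µL of aqueous silica beads, 400 or 700 nm, at 10:1 beads:protein.
3. Sonicate cold for five minutes, rest on ice for five, and take off the extract on a magnet.
4. Resuspend beads carrying 100 µg of protein in 100 µL of the enzyme supplier's digestion buffer, with 5 mM TCEP and 20 mM chloroacetamide.
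5. Add heat-stable rapid trypsin at 1:25, and shake for 60 minutes at 60 °C and 1,000 rpm. Going on to 90 minutes adds nothing.
6. Collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

She should expect more missed cleavages than an overnight digest gives, and should not retreat on that account. The rate is calculated from detected peptides alone, so a digest can score beautifully while leaving many proteins unseen. Her survey should be judged on proteins, peptides and coverage, and nothing in her plan demands especially complete cleavage.

She also should not just warm up her present reaction. Enzyme, dose, buffer, temperature and time all differ between the protocols, and which of them produces the gap is unknown.

My recommendation is to order the heat-stable enzyme with its buffer and use the full one-hour protocol on every well.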